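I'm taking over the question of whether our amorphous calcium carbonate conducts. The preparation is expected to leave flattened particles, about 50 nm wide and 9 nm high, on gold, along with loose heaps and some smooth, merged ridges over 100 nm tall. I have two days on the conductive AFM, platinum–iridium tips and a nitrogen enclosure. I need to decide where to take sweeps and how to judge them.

Single particles look like the cleanest targets, but they leave very little space between the electrodes. In a gap that small, a reading may reflect the gap more than whatever fills it. Their width is no comfort, because the tip will be only 9 nm above the gold. If I took any slope there as proof, I could report conduction in an insulator.

Being beyond tunnelling distance doesn't protect me, since leakage can look like conduction as high as about 20 nm. The mechanism is uncertain and labs disagree, some seeing little current through just 2–6 nm. The first day therefore goes to finding this instrument's limit.

I'll prepare vaterite and gold particles across the sample's range of heights, on matching substrates, and vacuum-dry everything overnight. Using one tip type and fixed settings under nitrogen, I'll record about 100 sweeps on bare gold for the measurable ceiling. Then I'll locate targets in non-contact mode, lift between points, and log each contact height relative to the substrate. A plot of near-zero-bias slope against height should reveal where vaterite becomes undetectable while gold stays conductive.

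On the second day I'll measure particles and ridges, skipping the heaps, whose poor internal contacts could hide real conduction. Only points above the reference cutoff get interpreted. If that leaves just the ridges, conduction there will be supporting evidence, and any single-particle current will be reported as unresolved from leakage.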